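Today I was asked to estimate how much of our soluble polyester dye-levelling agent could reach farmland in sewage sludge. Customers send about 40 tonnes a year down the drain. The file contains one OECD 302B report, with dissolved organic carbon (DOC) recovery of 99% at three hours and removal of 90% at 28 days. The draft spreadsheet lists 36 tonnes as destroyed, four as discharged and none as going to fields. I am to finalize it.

If I signed this off, I might be counting as destroyed the very material that goes to the fields. DOC falls whether carbon is respired or sticks to solids. The three-hour recovery says nothing about fragments released days later, so the zero is unsupported. For now I can only record 90% removal, with biodegradation unresolved and possibly much lower.

I need oxygen consumption and DOC from one set of bottles.

First I'll aerate fresh sludge overnight and wash it. The loading should be 100–500 mg/L solids, with 2.5–4 mg solids for each mg of test carbon. I'll fill replicate sealed bottles carrying pressure sensors and sodium hydroxide traps, plus blanks, reference controls and toxicity controls. Each headspace must supply the full demand of the dose and about 1–1.3 mg O₂ per mg solids, which my blanks will verify.

They'll stay dark at a steady 22–25 °C for 28 days, with DOC taken at both ends. Grams of oxygen are 32ΔPV/(8.314T), for pressure drop in Pa, headspace in m³ and temperature in K. Percent biodegradation is then 100 × (test − blank uptake)/theoretical oxygen demand, or measured chemical oxygen demand if our formula is doubtful.

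Can I trust the run? I need the reference at 60% by day 14, blanks no higher than 150 mg O₂/L, replicate relative standard deviation within 20%, and final pH of 6.0–8.5. High blanks mean repeating at lower loading.

I mustn't call the whole difference between readouts sorbed polymer, because growth alone explains perhaps 10–20 points. But if oxygen stays under 60% and the gap is much bigger, I'll carry that gap as a cautious sludge-bound scenario, analyse residues and test suspect monomers.

The method hasn't been ring-tested, and the sorption explanation rests on little evidence, so those residues matter. Even a pass won't clear every constituent, and four weeks in a bottle won't directly predict a treatment plant. The tonnages will have to remain screening estimates.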